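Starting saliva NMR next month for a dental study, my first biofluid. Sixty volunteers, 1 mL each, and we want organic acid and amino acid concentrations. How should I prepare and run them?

I'd collect unstimulated saliva, spin it, ultrafilter it and quantify against an internal standard. Collection matters most, so use the same morning slot, with no food, drink other than water, smoking or brushing for at least an hour, preferably two. Have volunteers rinse with water, wait ten minutes and drool into a chilled tube, timing it for flow rate. Avoid swabs, which can add contaminants.

Bacteria keep changing the acids, so spin promptly at about 15,000 g for 10 minutes at 4 °C and store the supernatant at minus 80 °C. Thaw once and pass through 3 kDa filters, thoroughly prewashed to remove glycerol. Mix 480 µL with 120 µL of 0.5 M phosphate in D2O, pH 7.4, containing 2.5 mM TSP. Skipping filtration is cheaper, but protein binds TSP, so you would need external calibration.

Run a 1D NOESY with presaturation at 298 K, ideally at 600 MHz, with 128 scans, a 4 second delay and about 3 seconds of acquisition. Rerun a few with a 30 second delay to correct for incomplete relaxation. Fit the peaks with Chenomx or similar, and multiply by 1.25 for dilution.

Randomize the order, include a blank and a pooled sample every ten runs, and practice on your own saliva first. Expect clear acetate and propionate, with some amino acids too weak to quantify.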